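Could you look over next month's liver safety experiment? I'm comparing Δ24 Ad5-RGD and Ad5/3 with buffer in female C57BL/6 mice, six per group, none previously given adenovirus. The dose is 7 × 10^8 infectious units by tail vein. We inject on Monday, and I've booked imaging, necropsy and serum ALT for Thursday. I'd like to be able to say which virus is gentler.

Keep Thursday, but add a bleed about 12 hours after injection for every group, buffer included. Thursday catches the sometimes severe damage associated with viral gene expression. It can miss the earlier enzyme rise that accompanies capsid-associated Kupffer cell death, so a toxic virus could look gentle.

First, pilot both viruses against buffer at 6, 12, 24, 48 and 72 hours. The 12-hour choice rests on slim BALB/c evidence, your strain's Kupffer cells take up less virus, and late toxicity varies across labs. Don't count on the early-only response that BALB/c mice can show.

On Monday, note particle doses alongside infectious units, and watch for lethargy, prostration or blue extremities during minutes 10–30. Continue checks and weighing until Thursday, with humane stopping rules fixed in advance.

Add AST and LDH to both bleeds, because early ALT may rise similarly with both viruses. LDH is nonspecific, so count Kupffer cells by flow cytometry in spare mice at 12 hours if possible. Use one-way ANOVA with Tukey's test per time, and call a virus gentler only after weighing both bleeds and the clinical picture. Report imaging separately.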